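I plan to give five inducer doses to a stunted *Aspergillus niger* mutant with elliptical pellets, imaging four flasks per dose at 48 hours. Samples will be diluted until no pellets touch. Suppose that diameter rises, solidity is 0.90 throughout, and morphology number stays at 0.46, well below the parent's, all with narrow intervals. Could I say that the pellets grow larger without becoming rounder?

Most people would first worry about neighbouring pellets being outlined as one long object, but your dilution deals with that.

The subtler issue is inferring no change from an index with two inputs, since opposing movements can leave it still. Morphology number is approximately (solidity/aspect ratio)^1.5. During partial rescue, normal hyphae can sprout unevenly and reduce solidity enough to conceal a real improvement in aspect ratio. The resulting flat line would look just like yours.

That concealment requires solidity to fall, however, and yours is the same at every dose. With solidity fixed at 0.90, a score of 0.46 puts aspect ratio near 1.5 throughout, and any appreciable rounding would have raised the score. So yes, take the flat morphology number at face value, and report that over these doses the pellets enlarge but remain elongated.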